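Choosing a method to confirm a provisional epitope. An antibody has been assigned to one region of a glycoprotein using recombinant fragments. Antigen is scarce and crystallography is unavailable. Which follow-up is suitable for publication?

I would use targeted mutagenesis of the full-length protein expressed on cells, read by flow cytometry. It needs no purified antigen and tests the epitope in its native context.

1. Swap the candidate region with that of a nonbinding homolog, ideally showing both loss and reciprocal gain of binding.
2. Mutate exposed residues individually to alanine, guided by a structure or model, and test nearby glycosylation sites. For a glycan-reactive antibody, remove each of the region's sites, including complex-type ones, then combine candidates, since glycans needed on a fragment may be dispensable or redundant on the intact protein.
3. Titrate the antibody in three independent experiments, normalizing to surface expression and confirming folding with a noncompeting, conformation-sensitive antibody.

Report the hits as residues required for binding, since they may not be direct contacts. If you can spare a few hundred micrograms, HDX-MS adds independent support, although glycans reduce coverage. Peptide arrays are suitable only if the epitope is linear.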